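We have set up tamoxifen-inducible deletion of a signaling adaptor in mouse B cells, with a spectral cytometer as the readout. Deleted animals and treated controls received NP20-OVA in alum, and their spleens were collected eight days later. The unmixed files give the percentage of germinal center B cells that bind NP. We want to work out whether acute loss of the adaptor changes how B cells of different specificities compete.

Specificity frequencies are shares of one population, so a share near its ceiling can barely rise, whatever instrument measures it.

Let p be the NP share among NP and OVA binders. If deletion multiplies their ratio by k, the new share is kp/(kp + 1 − p). Doubling the ratio moves 0.98 to about 0.99, but moves 0.60 to 0.75. High avidity puts NP20-OVA near the first case, with too few OVA binders for a dependable denominator.

It follows that you must lower the hapten density until both populations are plentiful. Pilot about 3 and 9 NP per OVA in wild-type mice, seeking OVA dominance with the first and NP dominance with the second. Immunize both groups with each, stain day 8 germinal centers with NP and OVA tetramer probes, and compare R = dominant frequency/subdominant frequency, calculated per mouse with dominance defined by controls.

A simple NP advantage raises R under one conjugate and lowers it under the other. Stronger dominance raises both. The arithmetic is general, but the biological support comes from one gene, so verify the switch with every batch.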